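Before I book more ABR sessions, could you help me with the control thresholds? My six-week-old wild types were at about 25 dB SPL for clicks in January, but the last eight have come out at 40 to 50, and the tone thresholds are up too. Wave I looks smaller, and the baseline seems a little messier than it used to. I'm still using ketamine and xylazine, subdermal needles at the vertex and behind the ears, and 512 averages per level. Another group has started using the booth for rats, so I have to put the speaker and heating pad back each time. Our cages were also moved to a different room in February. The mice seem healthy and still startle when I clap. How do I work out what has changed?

Suspect the setup first, especially speaker placement, with heating pad interference explaining the messier baseline. Put a calibrated microphone at the ear position, check clicks and tones, and confirm that the rat group hasn't changed your attenuation, calibration file or filters. Then mark the speaker's distance and angle.

Next, record with the needles in saline, with the pad on and then unplugged. If noise drops, use a DC or isothermal pad. In a mouse, use fresh needles and aim for impedances below 3 kΩ.

If both pass, compare three of your mice with three age-matched, same-strain mice housed elsewhere, in one session. If only yours are elevated, log noise in the new room, including ultrasound, and ask to move. Startling at a clap doesn't exclude a 20 dB loss.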